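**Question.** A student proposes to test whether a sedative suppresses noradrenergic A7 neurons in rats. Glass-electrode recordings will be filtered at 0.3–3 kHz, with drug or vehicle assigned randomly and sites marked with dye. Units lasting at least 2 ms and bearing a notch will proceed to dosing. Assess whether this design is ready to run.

**Model answer.** Firing might decline merely with recording time, but the vehicle group allows for that. More troubling is the fixed entrance test, whose failures are never investigated. Standards drawn from prominent examples remove the modest ones selectively. Sequencing software does this when it treats rarely read fragments as errors: in shallow data, real bacterial variants vanish with them.

Here the casualties are noradrenergic cells with smooth or briefer spikes. The student could lose most eligible neurons, then report the drug sensitivity of a notched subset as that of the whole population.

The selection step needs replacing. Neither a notch nor absolute duration reliably identifies these cells, whereas a trough that lags disproportionately behind the first phase does better. On each averaged spike, with the main peak upward, measure from onset to the following zero crossing (D2) and to the trough (D3). Admit cells with D3/D2 above about 1.7 as candidates, and confirm that their marks lie among tyrosine hydroxylase-positive neurons. Since the cutoff lacks independent validation, record borderline cells too, and analyse the drug effect with and without them.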